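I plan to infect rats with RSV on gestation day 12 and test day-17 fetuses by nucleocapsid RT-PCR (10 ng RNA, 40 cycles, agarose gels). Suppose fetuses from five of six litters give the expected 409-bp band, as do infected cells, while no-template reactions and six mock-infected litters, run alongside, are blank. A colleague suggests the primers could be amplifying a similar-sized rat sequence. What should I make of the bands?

The template begins as virus given to the dam, then passes through dissection, extraction, reverse transcription and amplification. Rat RNA and any residual genomic DNA follow the same route in the mock litters, so a cross-reacting rat sequence should give bands there too. Six blank litters argue strongly against this. The remaining possibility is a transcript induced only by maternal infection that also binds both primers and yields about 409 bp, which is an unlikely coincidence.

Viral RNA could instead enter at dissection, from maternal tissue or placenta, and mock litters would not reveal this. However, RSV is concentrated in the airways, with little expected in blood, so carryover is a minor risk if fetuses are freed from their membranes, rinsed and removed with clean instruments before the chest is opened. Stray amplicon matters at 40 cycles, but would hardly appear in five infected litters while sparing every control run alongside.

The bands are best read as RSV nucleocapsid RNA in the fetuses, supporting transfer across the placenta in five of six litters. Sequencing a band would settle the colleague's question cheaply. Extraction destroys infectivity and the gel is not quantitative, so the result does not establish viral load, replication or infectious virus.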